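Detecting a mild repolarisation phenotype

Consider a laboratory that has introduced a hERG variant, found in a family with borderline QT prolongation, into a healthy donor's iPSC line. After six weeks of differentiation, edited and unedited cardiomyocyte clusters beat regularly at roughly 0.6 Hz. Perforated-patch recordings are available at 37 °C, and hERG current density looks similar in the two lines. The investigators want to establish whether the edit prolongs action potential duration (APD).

Treat spontaneous APD90 and slowly paced APD90 as equal, prespecified endpoints, with a correction for two tests. Pacing equalises rate, but it also changes where each beat begins. A channel that deactivates faster supplies less outward current in late diastole, so natural beats start more depolarised, which probably alters the availability of other channels. An earlier, stimulated beat bypasses this process and may look normal.

1. Before any stimulation, collect 1–2 minutes of stable activity with no holding current.
2. Apply 3 ms pulses at 1.2–1.3 times threshold, at 1 Hz, for about a minute until APD settles. Should natural beats break through, choose the slowest rate that controls both lines.
3. Work down towards 0.2 Hz as far as intrinsic beating allows, then try 2, 3 and 4 Hz. Report the proportion captured at each rate. Base the paced comparison near or below 1 Hz, since the clusters that follow fast trains tend to have short APDs.
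4. For every condition, average ten or more consecutive stable beats. Extract APD20, APD50, APD90, cycle length, amplitude and maximum upstroke velocity.
5. Read both the most negative diastolic voltage and the take-off potential, just before the upstroke or stimulus. The first can match between lines while the second differs.

When prolongation appears only in spontaneous beats, examine cycle length. Rate is an unlikely cause if the longer-APD line beats at least as fast. Otherwise, compare clusters with overlapping cycle lengths. Validate any rate-correction formula on the paced recordings, as it may overcorrect.

A depolarised take-off, slower upstroke and longer APD20 suggest a diastolic mechanism, particularly if pacing abolishes the take-off difference. Seek corroboration from deactivation kinetics, which can differ at equal current density, and from monolayer field potentials at about 0.8 Hz.

The evidence for masking is narrow, and it does not always occur. Comparing both modes shows whether it affects a given pair of lines.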